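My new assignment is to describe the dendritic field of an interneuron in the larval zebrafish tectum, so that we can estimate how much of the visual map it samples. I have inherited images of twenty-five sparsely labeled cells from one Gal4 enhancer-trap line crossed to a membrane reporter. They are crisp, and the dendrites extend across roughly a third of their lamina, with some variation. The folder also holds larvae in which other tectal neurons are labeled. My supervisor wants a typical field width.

I could average these today, but my twenty-five cells represent one driver. If carrying it stunts dendrites, I would get a precise width for a stunted cell, however crisp the image. The evidence for such truncation is slim and comes from flies, with no established cause, so I need to test whether it applies to these fish.

The other labeled neurons are my first control. I will express dendritic width as a fraction of counterstained lamina width for each known type, then compare with the same types in other lines at the same age. Several types that are small only here would point to this line.

The deciding step is finding my interneuron with an unrelated driver, using the same reporter and protocol. I will match it by soma position and its other processes, leaving field size out of the identification. Small fields can be perfectly normal, so agreement would settle it. If the fields are wider, I will use those. Meanwhile, my width is specific to one line and may understate the map sampled.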